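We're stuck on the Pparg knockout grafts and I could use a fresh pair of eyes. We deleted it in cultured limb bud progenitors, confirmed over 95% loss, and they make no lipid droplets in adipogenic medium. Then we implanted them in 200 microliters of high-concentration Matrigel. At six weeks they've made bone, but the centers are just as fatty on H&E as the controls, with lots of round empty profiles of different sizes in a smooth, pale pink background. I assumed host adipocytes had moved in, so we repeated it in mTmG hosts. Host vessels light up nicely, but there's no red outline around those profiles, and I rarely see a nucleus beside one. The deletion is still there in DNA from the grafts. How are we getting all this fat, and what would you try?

I doubt it's fat. Round holes of varying size in smooth pink material, with few nuclei and no membrane outline, sound like voids in leftover Matrigel. Host adipocytes should have red rims, and your knockout cells shouldn't make adipocytes. A 200 microliter high-concentration plug can easily persist for six weeks, with holes from trapped air, degradation or processing. Your controls may have them too.

1. Stain existing sections from both groups for perilipin 1, alongside a fat pad. This is the quickest test, since adipocytes have positive rims and gel voids don't.
2. Implant cell-free Matrigel and process it identically. The same holes would implicate the gel. Oil Red O can check for lipid, but only on frozen sections.
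3. If it is gel, try 50 to 100 microliters at standard concentration with the same cell number, mixed cold without bubbles, and harvest at eight to twelve weeks. If a core persists, switch to cell pellets or a collagen sponge.

If some profiles are perilipin-positive, co-stain for tdTomato, since paraffin processing can destroy native fluorescence, and for PPAR gamma. Tomato-positive cells are host fat, while Tomato-negative, PPAR gamma-positive cells suggest undeleted escapers that bulk DNA could miss.

Rescore both groups by perilipin-positive area, because the holes may be hiding the very phenotype you expected.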